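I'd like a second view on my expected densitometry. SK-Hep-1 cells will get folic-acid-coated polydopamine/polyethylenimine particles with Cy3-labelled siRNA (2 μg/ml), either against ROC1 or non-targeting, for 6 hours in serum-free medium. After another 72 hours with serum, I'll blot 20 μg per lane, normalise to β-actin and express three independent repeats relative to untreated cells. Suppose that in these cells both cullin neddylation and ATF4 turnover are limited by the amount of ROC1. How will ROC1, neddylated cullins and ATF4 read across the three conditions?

The straightforward expectation is that ROC1 siRNA lowers ROC1, reduces cullin neddylation and raises ATF4. ROC1 helps transfer NEDD8 onto cullins and is the RING subunit of the ligase that marks ATF4 for degradation, so both downstream changes follow if it is limiting.

What could blur this is that serum withdrawal and polyethylenimine can stress cells, and stress induces ATF4 independently of ROC1. However, the exposure lasts only six hours, followed by three days in serum, and ATF4 is short-lived, so an early pulse should have faded. Any lingering particle effect would also appear in the non-targeting lane and would not explain a difference between the two siRNAs.

The expected pattern therefore holds. With untreated cells set to 1, the non-targeting group should be near 1 for all three readouts. The ROC1 siRNA group should show ROC1 clearly below 1, weaker upper, neddylated cullin bands, and ATF4 above 1, with the size of each change depending on knockdown efficiency.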